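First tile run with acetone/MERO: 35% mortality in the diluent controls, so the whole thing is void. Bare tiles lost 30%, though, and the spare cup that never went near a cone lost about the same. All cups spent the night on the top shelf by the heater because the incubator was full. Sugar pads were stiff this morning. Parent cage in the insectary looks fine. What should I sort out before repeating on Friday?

Sort out the overnight holding, because they almost certainly got too hot and dry by the heater. The spare cup died at the same rate without touching a tile, the pads dried out and the parent cage is fine, so there's no reason to change your acetone/MERO.

1. Book incubator space now, at 27 ± 2°C and about 75 to 80% humidity. Failing that, use a cool box lined with damp towels, lid ajar, away from heaters and sun.
2. Use generous pads of 10% sugar, wet but not dripping. Cover each with a small upturned lid to slow drying, and refresh them before you leave.
3. Before Friday, hold two cups of 20 to 25 untreated females overnight in the new spot, with a logger or min/max thermometer and hygrometer beside them. You want no more than 5% dead.
4. Put another cup beside the parent cage. If only that one does well, the new spot still needs work. If both locations lose mosquitoes, suspect rough aspiration or contaminated kit, and switch to new cups, new netting and a clean aspirator.

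Keep the same three controls on Friday, since they're what made this easy to diagnose. Only revisit the MERO concentration or drying time if the diluent tiles then kill clearly more than the bare ones.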